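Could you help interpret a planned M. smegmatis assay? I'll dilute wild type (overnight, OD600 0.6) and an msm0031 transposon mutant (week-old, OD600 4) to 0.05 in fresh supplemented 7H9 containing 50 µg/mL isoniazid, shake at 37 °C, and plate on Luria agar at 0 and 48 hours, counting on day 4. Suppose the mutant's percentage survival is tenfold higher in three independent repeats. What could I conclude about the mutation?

What my colony counts would measure is how many cells escape isoniazid, which kills mainly those actively making mycolic acids. The wild type enters the drug growing exponentially, whereas the week-old mutant enters from stationary phase. Diluting both to OD600 0.05 matches their density but not their physiology.

Would fresh medium erase that difference? The old cells should begin waking within hours, but they meet the drug immediately, and a slowly recovering minority can dominate the survivors. As an illustration, 1% survival against 0.1% needs only about one cell in a hundred to remain tolerant. Normalizing to time zero corrects starting viability but leaves this bias intact.

If the mutation did nothing at all, I could therefore readily see tenfold higher survival, and see it in all three repeats, because each reproduces the same age difference.

I could conclude only that the old mutant culture survived better than the young wild-type culture, with growth phase the likeliest explanation. I would subculture both strains through several doublings to the same mid-log density before adding isoniazid, and include week-old wild type to measure the effect of age alone. An advantage that persists in matched cultures and disappears on complementation would implicate msm0031.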